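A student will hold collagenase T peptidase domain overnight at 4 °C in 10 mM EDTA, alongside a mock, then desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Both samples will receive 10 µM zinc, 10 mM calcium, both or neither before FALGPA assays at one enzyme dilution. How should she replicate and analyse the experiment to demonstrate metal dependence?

Model answer: Deterioration overnight is accounted for by the mock, which waits just as long.

Replicating a restoration experiment is worthwhile only if the depletion is reversible, since lasting damage would recur in every repeat and mimic a lack of response. In this domain, that can follow overnight 1,10-phenanthroline, after which neither metal nor both restores activity. Her chelator, however, is EDTA, under conditions that permit recovery, so the ordinary design stands.

She should measure triplicates, repeat the experiment independently, and fit Vmax and Km over about 0.03 to 3.5 mM substrate, normalizing to mock given both metals. Findings are not uniform across laboratories, and these same data let her check the recovery. She should expect substantial residual activity, single-metal effects within the scatter, and about a fourfold increase with both, a range that her one dilution should cover.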